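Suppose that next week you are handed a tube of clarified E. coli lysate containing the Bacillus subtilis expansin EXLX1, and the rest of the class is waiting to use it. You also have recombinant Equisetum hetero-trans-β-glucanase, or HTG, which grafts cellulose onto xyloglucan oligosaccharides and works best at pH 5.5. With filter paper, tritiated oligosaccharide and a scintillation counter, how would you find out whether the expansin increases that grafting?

Most of us would work at the enzyme's optimum, and that choice can make good expansin look dead. Stimulation is slight or absent at pH 5.5, moderate at 6–6.8, and strongest at 4.5. The reason for the dip is unknown, but the remedy is simple: work at pH 4.5.

You also need a fair comparison. Use matched empty-vector lysate as your control, since plain buffer would let expansin take the credit for anything the lysate or its glycerol does. Include bovine serum albumin, or BSA, in every reaction to control for general protein effects. Set up triplicates, including blanks with inactive HTG.

Prepare the buffer first. Your expansin arrives in phosphate-buffered saline, and phosphate shifts the pH. Make a scaled-up mock reaction and adjust the succinate until the complete mixture reads 4.5.

Now take 20 mg of alkali-treated, washed filter paper. Wet it with 20 µl of phosphate-buffered saline containing 400–800 ng of expansin, or the matched control. Add 10 µl containing HTG, 1 kBq of tritiated xyloglucan oligosaccharide, 0.45 M sodium succinate and 0.1% BSA. Seal the tube and leave it for 24 hours at 22°C, using an amount of HTG that stays within its linear range. Stop the reaction with 30% formic acid.

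Next, remove the label that has not been grafted. Wash in 6 M NaOH for 12 hours at 20°C and then for one hour at 100°C. Hot alkali calls for resistant vessels and face protection. Rinse in running water overnight, and scintillation-count the cellulose.

Subtract the blanks, then divide the expansin counts by the matched-control counts. Expansin without HTG should give only background. If your ratio at pH 4.5 is reproducibly above 1, conclude that the expansin stimulates grafting and hand it out to the class.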